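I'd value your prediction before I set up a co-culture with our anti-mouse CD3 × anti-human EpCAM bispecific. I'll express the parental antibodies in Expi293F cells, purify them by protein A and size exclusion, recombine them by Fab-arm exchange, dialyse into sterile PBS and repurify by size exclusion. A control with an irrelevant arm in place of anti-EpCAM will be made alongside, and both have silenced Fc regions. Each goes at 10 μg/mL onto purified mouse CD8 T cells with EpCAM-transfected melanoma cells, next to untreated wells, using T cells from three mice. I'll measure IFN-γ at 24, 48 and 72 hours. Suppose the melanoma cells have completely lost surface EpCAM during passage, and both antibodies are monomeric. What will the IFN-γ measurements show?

I'd expect IFN-γ to stay at or near the untreated baseline at 24, 48 and 72 hours, with no meaningful difference between the EpCAM bispecific and the control in any of the three mice.

Each antibody has only one CD3 arm, and that needs anchoring to a surface to cluster the receptor effectively. Without EpCAM, the melanoma cells offer no anchor. The silenced Fc removes Fc-receptor cross-linking, and monomeric material removes aggregate-driven activation. At 10 μg/mL you'll occupy CD3, but occupancy alone does very little.

Could endotoxin picked up during purification give a signal anyway? It would need to be present in quantity and to have responsive cells, mainly macrophages or dendritic cells supplying IL-12 and IL-18. You're using mammalian expression and purified CD8 T cells, which make little IFN-γ in response to endotoxin alone, so I wouldn't expect it to change the result.

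Both antibodies should therefore look like the untreated wells. To see redirected killing and IFN-γ, you'd need to go back to an EpCAM-positive stock.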